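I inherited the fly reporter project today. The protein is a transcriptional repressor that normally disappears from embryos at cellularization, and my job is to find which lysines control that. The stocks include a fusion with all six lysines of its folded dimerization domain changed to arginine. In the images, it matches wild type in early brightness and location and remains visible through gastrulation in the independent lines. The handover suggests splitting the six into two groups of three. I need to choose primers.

Is there any reason to distrust this starting point? I would worry if the six-site mutant had vanished on time, because multiple changes in a fold can hide one that stabilizes the protein. But this mutant persists, so its stabilizing effect has plainly survived, and subdivision makes sense.

I'll order primers for both triples and score retention in stage-matched embryos from independent lines, with wild type and the six-site parent as controls. Then I'll take whichever triple persists down to single sites. If neither does, I'll try combinations spanning the two groups.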